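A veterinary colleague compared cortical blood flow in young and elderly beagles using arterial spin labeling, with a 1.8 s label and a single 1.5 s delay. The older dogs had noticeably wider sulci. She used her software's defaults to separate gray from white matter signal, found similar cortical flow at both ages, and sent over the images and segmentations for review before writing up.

Most people would start with those two tissues, but label also reaches cerebrospinal fluid. Omitting it can inflate cortical signal by roughly a tenth, and wider sulci could thus hide a decline. She should fit ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in 5×5 neighborhoods, using the gray, white and fluid fractions p, then quantify flow from mGM. The fluid coefficient also absorbs arterial signal, so it cannot measure exchange. That tenth rests on limited human evidence, so she should compare both fits in each age group.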